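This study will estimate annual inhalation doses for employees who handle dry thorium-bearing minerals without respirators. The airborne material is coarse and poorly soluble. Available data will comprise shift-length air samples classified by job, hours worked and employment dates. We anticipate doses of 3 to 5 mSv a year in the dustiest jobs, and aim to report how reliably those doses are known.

With such dust, bioassay can imply intakes several times those assigned from job-group air sampling, so air records alone may understate dose. We will use arithmetic group means and sample highly exposed employees repeatedly. Where urinary thorium should be detectable, we will divide their background-corrected 24-hour excretion by the ICRP prediction for 1 Bq/day over their exposure period. We will vary particle size and breathing mode, since the gap depends on both. Because neither intake is established as correct, we will report both, and recommend tighter dust controls if bioassay is consistently higher.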